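Injecting an appetite-suppressing hormone into a mouse's brain is meant to show whether an engineered receptor works normally. Customary doses, however, drive even a less sensitive receptor to the full feeding response. The defect appears near the lowest dose that works in normal littermates.

Imaging protein delivery to yeast peroxisomes can likewise pass a faulty transport mutant. The cells have so much spare carrier protein that cargo arrives anyway, and the fault shows when carrier is made scarce. In both tests, a surplus conceals a real difference.

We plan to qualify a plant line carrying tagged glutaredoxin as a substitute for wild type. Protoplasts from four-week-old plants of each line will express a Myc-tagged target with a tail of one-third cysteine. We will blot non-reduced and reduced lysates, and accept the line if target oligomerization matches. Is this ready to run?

This acceptance test may also have capacity to spare, so unequal samples could both reach its ceiling. The surplus is probably extra disulfides, and the oligomer band, like feeding or cargo delivery, barely registers it. Both lines could run wholly as oligomers, and an impaired line would become our standard. Unlike hormone or carrier, this surplus is trimmed after lysis.

Add partial reduction before accepting the line, remembering that a standard "fully reducing" 4% β-mercaptoethanol can leave such a protein partly crosslinked.

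1. Block free thiols with N-ethylmaleimide during reductant-free lysis.
2. Try 0, 1, 4, 10 and 30% β-mercaptoethanol, adjusting this untested series as needed.
3. Heat equal protein concentrations at 98°C for ten minutes, and pair the lines at each dose.
4. Transfer the whole gel and calculate oligomer/(monomer + dimer + oligomer).
5. Judge equivalence across independent preparations at a dose that leaves wild type with both monomer and oligomer.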